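A microbiologist would naturally assume that a Listeria isolate giving the 1/2b PCR pattern three times is serotype 1/2b. Some strains of other serotypes, however, have exchanged or lost marker genes and give that pattern faithfully. It takes serology or genome comparison to catch them. I take from this that replication cannot make a shared marker specific.

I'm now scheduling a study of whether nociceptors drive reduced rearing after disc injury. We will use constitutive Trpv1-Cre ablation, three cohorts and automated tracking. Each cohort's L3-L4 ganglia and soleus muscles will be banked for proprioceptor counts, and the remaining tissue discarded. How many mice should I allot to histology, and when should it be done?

Before choosing a number, I notice that one gene defines the cells whose function I'm claiming to test. If another population shares it, every cohort will reproduce the same misattribution. Trpv1-Cre is my band pattern, although the overlap arises through developmental expression rather than gene movement. I could be calling a change in trunk control a change in pain.

The specific fact is that Trpv1-Cre marks embryonic proprioceptors that supply back muscles and contact the median motor column. Proprioceptors differ molecularly by target, so normal soleus and lumbar counts cannot establish sparing. Killing half of the back-type neurons would reduce lumbar totals by only about 5%, against 30% at mid-thoracic levels.

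I'll therefore schedule histology before the first cohort, in uninjured ablated mice and littermates. It will add T6-T9 parvalbumin/Runx3 counts, innervated erector spinae spindles, and VGLUT1 boutons in the median versus lateral motor column. Since the fraction killed is unknown, I'll estimate it from a reporter cross and set the sample size from the expected thoracic loss.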